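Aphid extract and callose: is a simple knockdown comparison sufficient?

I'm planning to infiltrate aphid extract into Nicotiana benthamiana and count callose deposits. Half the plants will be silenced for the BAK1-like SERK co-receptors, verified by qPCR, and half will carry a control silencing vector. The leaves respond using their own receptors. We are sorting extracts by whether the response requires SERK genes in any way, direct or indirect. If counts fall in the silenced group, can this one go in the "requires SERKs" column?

Yes, that comparison answers the question you are asking.

SERK knockdowns become awkward when someone wants to pin a lost response on signal transmission specifically. In N. benthamiana, they lower the level of transiently overexpressed Arabidopsis SOBIR1, an immune receptor kinase, along with the cell death it provokes. Anyone making a signalling claim from that experiment has to measure the receptor first.

You are following a native response, and your column accepts any route. There is no introduced receptor gene whose expression could falter. Even if SERKs turned out to act by maintaining the leaf's own receptor, the response would still require them, and your entry would be correct. A receptor blot could not change the classification.

Give both groups extract and buffer treatments, sample equivalent leaves at the same time, stain with aniline blue and count deposits per unit area with the labels hidden. Treat each plant as a replicate and compare the increase over buffer between groups. If that increase is clearly smaller after silencing, enter the extract under "requires SERKs".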